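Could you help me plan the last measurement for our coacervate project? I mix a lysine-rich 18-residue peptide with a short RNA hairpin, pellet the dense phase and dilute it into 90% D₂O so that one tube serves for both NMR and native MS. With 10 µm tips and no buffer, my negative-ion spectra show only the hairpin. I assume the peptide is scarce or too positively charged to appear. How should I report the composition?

Before reporting anything, spray an identical preparation made in H₂O. Basic peptides can give strong negative ions from ordinary water yet disappear in D₂O while RNA persists. The likely reason is extra sodium adduction, which scatters their signal across many masses.

Add matched samples at about 10, 25, 50 and 90% D₂O, with concentration and tip size fixed. Collect replicate spectra, switching polarity on the same tip without retuning. For peptide and hairpin separately, divide the tallest peak's signal-to-noise in H₂O by that in each D₂O sample. Look for sodium ladders spaced by 22/z, or 21/z where deuterium is replaced. If these lengthen and the peptide suffers far more in negative mode, the solvent is hiding it.

To regain some signal, use 1 µm tips, add ammonium acetate or apply roughly 100 V of in-source activation, which depends on the instrument and may dissociate complexes.

Report the ratio from quantitative NMR, because even in H₂O the peptide can mask RNA. Evidence in mixtures is thin, so let your own controls decide the interpretation.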